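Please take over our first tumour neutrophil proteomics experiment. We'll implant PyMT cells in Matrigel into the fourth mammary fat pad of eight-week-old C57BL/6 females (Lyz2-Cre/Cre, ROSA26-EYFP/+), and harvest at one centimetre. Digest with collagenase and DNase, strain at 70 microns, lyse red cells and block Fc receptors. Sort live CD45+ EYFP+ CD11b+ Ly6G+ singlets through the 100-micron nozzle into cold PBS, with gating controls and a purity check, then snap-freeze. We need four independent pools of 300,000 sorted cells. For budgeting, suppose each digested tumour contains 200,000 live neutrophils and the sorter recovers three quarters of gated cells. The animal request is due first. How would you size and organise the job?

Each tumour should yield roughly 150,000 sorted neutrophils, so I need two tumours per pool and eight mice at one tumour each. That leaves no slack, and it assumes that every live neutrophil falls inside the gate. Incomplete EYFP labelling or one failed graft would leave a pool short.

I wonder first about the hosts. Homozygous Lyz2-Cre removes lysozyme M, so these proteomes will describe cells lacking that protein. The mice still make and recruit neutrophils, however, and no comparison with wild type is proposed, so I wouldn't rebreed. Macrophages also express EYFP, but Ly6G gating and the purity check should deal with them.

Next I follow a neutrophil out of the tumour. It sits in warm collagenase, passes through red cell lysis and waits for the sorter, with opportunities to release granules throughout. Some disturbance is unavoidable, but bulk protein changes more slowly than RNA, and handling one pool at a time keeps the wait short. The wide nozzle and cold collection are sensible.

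That leaves the one number in my sum that nobody has supplied: what fraction of these neutrophils will pass the EYFP gate? Most do in healthy blood, which would suggest three mice per pool, but I would be borrowing a figure from another tissue. Reasoning cannot tell me how well it transfers. It has been found experimentally with this reporter, though on thin evidence, that labelling inside mammary tumours can fall to about a fifth of neutrophils, even in Cre homozygotes, for reasons that remain unclear. Laboratories do not all find this, so I would treat it as a budgeting figure to verify.

If it applies here, only 40,000 neutrophils per tumour enter the gate and 30,000 reach the tube. The purity check would look excellent while every pool fell far short.

I would therefore request forty mice for four independent pools of ten, with a few more for an initial pilot. In those one-centimetre tumours, I would identify live CD45+ CD11b+ Ly6G+ cells first and then count the EYFP-positive share, using a Cre-negative tumour to set the threshold. That measurement would fix how many mice we implant.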